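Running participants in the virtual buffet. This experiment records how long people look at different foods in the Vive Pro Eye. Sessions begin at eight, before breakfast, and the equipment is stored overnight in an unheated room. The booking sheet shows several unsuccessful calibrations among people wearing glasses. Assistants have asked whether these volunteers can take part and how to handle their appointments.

Such failures can arise when frames press the bottom rubber flaps over the infrared illuminators, or when cold lenses mist. Replacing the volunteer may therefore waste a trackable participant.

1. Warm the headset until both it and the glasses stay free of mist when worn. There is no established duration.
2. Most importantly, fold the flaps down, away from the lenses, at every fitting. Confirm that they stay there, since a clear picture does not prove the illuminators are exposed.
3. Calibrate with glasses on. If this fails, remove the headset, check flaps and mist, and refit, because either problem can recur.
4. If retrying fails, try the person's own contacts, which avoid spectacle reflections and frames.
5. Check each eye against head-fixed targets spanning the foods' positions and depths, because passing does not guarantee accuracy. Refit if dishes cannot be distinguished.
6. Size gaze regions from pilots that include glasses wearers, whose data remain less accurate and precise.

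These remedies come from informal experience, so record whether each refit helps.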